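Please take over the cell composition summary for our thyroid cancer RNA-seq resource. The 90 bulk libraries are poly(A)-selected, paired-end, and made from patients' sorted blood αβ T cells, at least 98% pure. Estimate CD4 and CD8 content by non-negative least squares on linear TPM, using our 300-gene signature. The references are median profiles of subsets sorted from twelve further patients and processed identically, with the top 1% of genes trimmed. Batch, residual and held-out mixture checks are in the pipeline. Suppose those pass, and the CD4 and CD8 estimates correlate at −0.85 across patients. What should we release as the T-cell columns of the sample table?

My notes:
A correlation of −0.85 could mean the fit is trading signal between two similar references, which would argue for merging them. But what went into these tubes was sorted αβ T cells, nearly all either CD4 or CD8. A patient with more of one must have less of the other, so even perfect measurements would be strongly anticorrelated. The coefficients aren't forced to sum to one, and a little variation in their total explains falling short of −1. Serious swapping would also have shown up in the held-out mixtures.

What else came through the sort? Up to 2% of cells are something different, and monocytes would contribute more RNA than their numbers suggest. There will also be a few double-negative and double-positive T cells with no reference of their own. Their reads get assigned to the nearest profile or left over. With acceptable residuals, I'd expect errors of a few percentage points, small beside the usual spread between people.

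The fit sees shares of messenger RNA, which could differ from shares of cells. Blood CD4 and CD8 cells are mostly resting and similar in size, however, so the difference should be minor. Linear TPM is the appropriate scale for adding their contributions, and anything lost during sorting or poly(A) selection was lost from the references too. Those also come from patients, which limits any disease mismatch.

Could trimming have removed the distinguishing genes? The most abundant transcripts are largely ribosomal and housekeeping messages shared by both subsets. Even if a useful marker went with them, recovering the held-out mixtures shows that enough information remains in the signature.

I'll release two columns, estimated CD4 fraction and estimated CD8 fraction, as the pipeline produces them, described as proportions of sorted blood αβ T cells. A merged column would be close to one for everybody and discard the useful variation. I'm confident the correlation mostly reflects two parts of one whole, and it calls for no further analysis.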